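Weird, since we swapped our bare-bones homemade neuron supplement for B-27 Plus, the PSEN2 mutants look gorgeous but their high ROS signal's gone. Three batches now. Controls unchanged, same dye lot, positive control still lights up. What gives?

B-27 Plus is most likely masking the phenotype. The B-27 family is rich in antioxidants (the classic formula includes vitamin E, catalase, superoxide dismutase and glutathione), which could absorb the mutants' excess ROS while leaving controls at baseline. Your positive control shows the dye works, but a strong oxidant can overwhelm that protection.

Less likely, the richer supplement has improved health or maturation enough that the mutants produce less ROS. Some of the old signal may even have come from dying cells.

Masking doesn't happen in every line, so check it in yours. Grow one batch in Plus and split both genotypes into these conditions about 48 to 72 hours before the assay, keeping the basal medium and feeding schedule identical:

- Keep one set in Plus as the reference.
- Switch one to B-27 Minus Antioxidants, where I'd expect the signal to return.
- Switch one to regular B-27, which is the proper comparator for the antioxidant-free version because Plus differs in other ways.
- Return one to your homemade supplement to check that the original phenotype is recoverable.

Rinse gently and change the medium fully, since half changes leave plenty of antioxidant behind. Load and read the dye in the same supplement-free buffer throughout, and include a viability stain so you score only live neurons.

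If the signal returns without antioxidants but stays low in regular B-27, you have your answer. If it returns only in homemade medium, another ingredient is protective, or the phenotype needs nutrient stress. If neither works, extend withdrawal to a week or two, because vitamin E lingers in membranes, and run cultures raised entirely in the homemade supplement alongside.

For routine work, I'd grow in Plus and use the shortest withdrawal that restores the difference. Failing that, try a low-dose menadione titration or go back to the old recipe for ROS experiments. If these are Ngn2 neurons and you also measure respiration, use B-27 Minus Antioxidants from day 5 for both genotypes, since antioxidants can hide a loss of spare capacity too. It's also worth adding vitamin E back to a few withdrawal wells, since a clean rescue would turn this nuisance into a useful result.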